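A blot for a standard stress marker can look entirely normal in mutant cells that live under constant mild stress, although a sudden drug challenge gives a strong band. A sensitive fluorescent reporter suggests that the stress pathway is still working. Feedback may have muted its usual signs.

Zebrafish larvae bathed in the enzyme inhibitor flavopiridol show a related pattern. The chemical mark that the enzyme places on its target first declines and then recovers, though the drug is changed every day, possibly because more enzyme is made. In both cases, the acute response is a poor description of the long-term state.

**Worked case**

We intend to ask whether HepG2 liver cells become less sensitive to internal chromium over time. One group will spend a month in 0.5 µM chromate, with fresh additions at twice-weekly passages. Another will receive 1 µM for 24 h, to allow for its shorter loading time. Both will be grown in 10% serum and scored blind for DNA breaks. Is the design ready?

The doses presume that what happens on the first day keeps happening. Yet sustained challenges often leave a smaller mark than new ones. Here the continuing chromate stands where the mutation and the inhibitor stood, and cellular chromium takes the place of the faded response. Should it fall, the month-old cultures could show fewer breaks simply because they hold less metal, and be wrongly declared less sensitive.

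These analogies supply no mechanism. However, passaged A549 lung cells can stabilise at around a third of their first-day chromium, for unknown reasons, so HepG2 should be checked before starting. Measure its burden at 24 h and then weekly for at least two weeks, fixing density, medium volume and time since dosing. Fit the acute dose to the measured plateau, using a series that extends well below the chronic dose, such as 0.05, 0.1, 0.2, 0.5 and 1 µM.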